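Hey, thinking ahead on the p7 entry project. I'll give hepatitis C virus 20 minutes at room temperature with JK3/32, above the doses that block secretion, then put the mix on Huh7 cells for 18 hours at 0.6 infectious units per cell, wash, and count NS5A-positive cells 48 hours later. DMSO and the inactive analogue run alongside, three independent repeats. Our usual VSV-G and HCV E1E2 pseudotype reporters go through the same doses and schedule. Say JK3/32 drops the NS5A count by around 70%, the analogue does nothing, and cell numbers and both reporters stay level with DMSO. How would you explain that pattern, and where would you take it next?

If this pattern were wrongly credited to p7 during entry, the fault would have to lie in a step that the controls miss. Impaired clathrin-mediated endocytosis is a reasonable worry at high doses, but both pseudotypes depend on that route. A defect sufficient to remove 70% of infection should lower their signals, and the unchanged E1E2 reporter also argues against disrupted receptor use.

The reporters cannot see HCV spread. Inhibitor surviving the wash could block secretion and reduce second-round infection. However, 0.6 infectious units per cell should initially infect roughly 45% of cells, so even abolishing spread that would otherwise reach every cell would cut the count by only about 55%. After washout, the contribution should be considerably smaller.

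Nor do they report HCV translation or RNA replication, both of which begin within the 18-hour exposure. Since p7 is dispensable for these, inhibition would require a second activity, absent from the analogue and lasting enough to leave cells NS5A-negative two days after removal. That is possible but less likely.

The best explanation is that JK3/32 blocks an early step specific to authentic HCV particles, plausibly a p7-dependent contribution to fusion or uncoating that pseudotypes do not need. The next experiment is a time-of-addition comparison: treat virions and remove free compound, treat only the cells before infection, or add compound after entry, with a subgenomic replicon alongside. Inhibition should follow virion treatment and spare the replicon. Loss of the effect with an inhibitor-resistant p7 variant would then identify the target.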